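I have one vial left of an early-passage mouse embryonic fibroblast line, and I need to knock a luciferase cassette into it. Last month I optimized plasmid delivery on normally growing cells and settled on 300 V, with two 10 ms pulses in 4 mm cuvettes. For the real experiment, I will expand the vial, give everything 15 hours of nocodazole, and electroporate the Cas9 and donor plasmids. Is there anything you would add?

You optimized on growing cells but will be pulsing arrested ones. A night in nocodazole leaves fibroblasts so fragile that 300 V may destroy most of your stock. Start at 250 V with the same pulses, where most should live. Better still, consider omitting the arrest, which contributes little, and pulsing normally with 70 µg/ml nocodazole in the cuvette. That can increase apparent knock-in about fourfold, but the evidence is from one reporter system and labs disagree. First check survival on a small aliquot, and compare editing with a DMSO-only cuvette.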